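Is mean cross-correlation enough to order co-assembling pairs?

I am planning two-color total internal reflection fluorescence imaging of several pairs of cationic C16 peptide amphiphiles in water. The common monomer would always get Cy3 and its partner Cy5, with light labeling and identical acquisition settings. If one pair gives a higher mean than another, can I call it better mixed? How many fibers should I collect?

Best answer: The correlation in these fibers depends on which monomer carries which dye. Swap them and both the mean and the distribution move, even at 5 mol% on the C-terminus. The dyes might perturb assembly, though optics or preparation differences could also be responsible.

So a larger fiber count won't settle this, since it only reduces random error. Before believing an image ranking, run several independent preparations of each assignment side by side. Assignment matters when their means separate clearly more than repeats do. Averaging the two only cancels biases that are equal and opposite.

I would get a qualitative ranking from unlabeled monomers, combined before assembly. Start with circular dichroism near 220 nm, varying composition at 40 µM total. Clear deviation from the composition-weighted pure signals points to mixing. Follow with hydrogen/deuterium exchange: dilute 4 mM equimolar and pure fibers 100-fold into D2O, check that they persist, and monitor each monomer's fully deuterated fraction by mass spectrometry over minutes to days. Converging kinetics also point to mixing. Save the microscope for spotting self-sorting and big blocks.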